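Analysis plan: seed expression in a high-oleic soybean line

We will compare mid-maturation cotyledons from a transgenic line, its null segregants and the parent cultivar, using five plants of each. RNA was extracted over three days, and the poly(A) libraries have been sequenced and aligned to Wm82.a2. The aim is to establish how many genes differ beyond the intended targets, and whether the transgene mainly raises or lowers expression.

Ribosomal DNA models will be identified before any totals are interpreted. This annotation treats dozens of them as genes, so uneven rRNA carryover could add a large block to one direction despite conventional filtering.

1. We will flag transcripts matching nuclear or organellar rRNA at roughly 90% identity across 100 bases, reviewing marginal cases. Ribosomal protein genes will remain as a distinct class.
2. The proportion of reads matching rRNA will be plotted by genotype and extraction day.
3. Flagged models will be excluded ahead of normalization. Hits will require adjusted P ≤0.05, twofold change and a mean of at least 5 RPKM in the higher group, using mapped non-rRNA reads as library size and one entry per locus.
4. Higher and lower totals will be tabulated beside those from a run retaining the flagged models.
5. Hits that follow rRNA content within genotypes will be reexamined.

These safeguards lack benchmarking, so the paired totals will show their effect here. Both contrasts share the transgenic libraries, so agreement between them cannot exclude carryover.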